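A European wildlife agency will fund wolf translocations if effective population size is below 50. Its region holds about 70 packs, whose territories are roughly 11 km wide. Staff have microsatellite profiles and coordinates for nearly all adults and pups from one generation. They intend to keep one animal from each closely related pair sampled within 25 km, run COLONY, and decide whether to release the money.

1. Why might the usual generous removal of relatives mislead the agency?

Although theory predicts a higher estimate, thinning a near-census beyond territory scale can lower it by a third or more, prompting unnecessary translocations.

2. What should staff do instead?

They should thin within about 11 km and compare the result with demographic effective size, roughly the pack count of 70.

3. How certain is the effect?

Evidence is limited, so staff should also try shorter and longer distances, reporting estimates and sample sizes before committing funds.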